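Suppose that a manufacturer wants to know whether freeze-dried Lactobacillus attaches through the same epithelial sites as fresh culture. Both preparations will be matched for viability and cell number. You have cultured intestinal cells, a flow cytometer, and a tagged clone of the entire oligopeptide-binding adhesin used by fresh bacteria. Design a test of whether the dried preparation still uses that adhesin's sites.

Model answer: Death during drying will not confound the comparison, because viability is matched. The difficulty lies in turning a whole attachment molecule into an obstacle to attachment. If it can bind the arriving particle as well as the destination, it supplies an additional route between them.

Protein from this clone might therefore moor rehydrated bacteria to the intestinal cells. Their failure to be inhibited would be misread as a switch to different sites.

Because rebinding of a full-length adhesin can reverse the assay, giving ten or more times the normal adhesion, first measure its binding to host cells and both bacterial preparations, against antibody-only controls. If bacteria stain, delete the N-terminal region and verify that the remaining domain binds host cells but neither preparation. Incubate each preparation on cells for an hour with fragment, full-length protein or irrelevant protein, initially at 0.1–10 µg/ml. Take inhibition of both preparations by the fragment as evidence of shared sites.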